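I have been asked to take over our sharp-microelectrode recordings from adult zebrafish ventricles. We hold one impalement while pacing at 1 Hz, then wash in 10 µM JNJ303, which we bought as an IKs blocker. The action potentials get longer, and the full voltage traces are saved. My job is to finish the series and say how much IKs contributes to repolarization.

An electrode gives me excellent voltage readings, but it cannot tell me which channel a drug hit. JNJ303 earned its label in mammals. Half-blocking zebrafish Kv7.1/KCNE1 takes more than ten times our dose, so this lengthening is probably off-target.

I need to locate the added time. Averaging about ten beats, I will measure duration at 25% and 80% repolarization and calculate APD80 − APD25 for each heart. IKs block should widen that late interval and lower APD25/APD80. Vehicle impalements held equally long will show how much is drift.

Next I need to make the ventricle depend on IKs. I will block IKr with 10 µM E4031 for 30 minutes, confirm a steady baseline, and add JNJ303 with E4031 still flowing. True IKs block should now prolong more. Chromanol 293B at 100 µM will be my comparator, since it does block the fish channel.

I expect JNJ303 to fail both checks. If so, I will report an early delay suggesting another target, while noting that a few impalements could miss a small late effect.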